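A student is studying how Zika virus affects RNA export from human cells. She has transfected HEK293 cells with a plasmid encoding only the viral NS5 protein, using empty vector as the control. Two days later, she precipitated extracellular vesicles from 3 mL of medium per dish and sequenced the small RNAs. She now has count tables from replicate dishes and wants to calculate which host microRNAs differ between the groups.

These counts arise by sampling RNA from everything the polymer collects. For a given microRNA, write the amount in the pellet as P = E + B + V, where E is vesicle cargo, B is other background, and V is associated with virions. Its expected count is roughly N × P/T, where N is sequencing depth and T is all sequenceable RNA in the pellet.

In a productive flavivirus infection, viral RNA enlarges T, and V may be positive in infected samples alone. Deleting viral reads cannot separate V from E. That is the reason for opening virions at 56°C in the presence of RNase A before precipitation.

NS5 alone, however, supplies no capsid, envelope or genome. Thus V = 0 in both groups, leaving P = E + B, as in any ordinary precipitate.

Her existing preparation is therefore suitable. She should filter out rarely detected microRNAs, normalise for depth and composition, and test NS5 against empty vector with a negative binomial model, controlling the false discovery rate. The resulting fold changes describe a mixed vesicle preparation.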